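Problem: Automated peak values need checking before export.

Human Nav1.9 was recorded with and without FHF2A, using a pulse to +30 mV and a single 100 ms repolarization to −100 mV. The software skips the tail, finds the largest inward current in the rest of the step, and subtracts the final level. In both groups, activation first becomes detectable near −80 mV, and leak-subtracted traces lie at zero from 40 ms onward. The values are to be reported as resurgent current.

Explanation: Repolarized Nav1.9 can carry both a fast, FHF-dependent resurgent current, peaking near 2 ms, and a sustained current that builds over tens of milliseconds without any FHF. The second is probably window current, appearing where activation and availability overlap. At those voltages, a broad peak search may select it, and subtracting the final level understates the early hump.

This protocol steps only to −100 mV, well below where these channels begin to activate, and the traces settle at zero. There is no slow current for the search to select or for the subtraction to remove.

Action: Keep the existing settings. Confirm as usual that the skipped interval covers the tail in the cells without FHF2A, and keep it as short as those cells allow, since a late start clips the peak. Divide each amplitude by that cell's peak transient current near −30 mV and multiply by 100. Export the results as percent resurgent current at −100 mV. These sweeps need no separate analysis of a late component.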